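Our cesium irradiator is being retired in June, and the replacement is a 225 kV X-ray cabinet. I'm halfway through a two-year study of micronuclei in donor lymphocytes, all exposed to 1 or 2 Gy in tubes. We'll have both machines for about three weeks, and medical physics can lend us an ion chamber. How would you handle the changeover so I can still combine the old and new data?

Use the overlap to irradiate split samples on both machines. Matching physical dose isn't enough, because 225 kV X-rays generally produce more micronuclei per gray than cesium gamma rays.

1. Fix the setup first. Use 225 kV with about 0.5 mm copper or more to remove soft photons. Keep shelf height, tubes, volume and temperature constant, and approximate the cesium dose rate if possible.
2. Have physics measure dose to water in both machines in your actual tube geometry, with chamber calibrations for each energy. Record the half-value layer and field uniformity.
3. Split blood from six to ten donors, ideally returning participants, across both machines on the same day. Give 0, 0.5, 1, 2 and 3 Gy, spreading donors over at least three sessions.
4. Culture in parallel and score at least 1,000 binucleated cells per condition, blinded.
5. Fit linear-quadratic curves accounting for donor, then choose X-ray doses matching 1 and 2 Gy of cesium. Confirm them in week three against a preset margin, say 10 to 15%.

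If scoring can't finish in time, keep the physical doses and apply a dose-specific correction, carrying its uncertainty forward. Either way, include machine in the final model and balance study groups across the changeover. Book donors now and bank spare fixed cells, since you can't repeat the cesium arm.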